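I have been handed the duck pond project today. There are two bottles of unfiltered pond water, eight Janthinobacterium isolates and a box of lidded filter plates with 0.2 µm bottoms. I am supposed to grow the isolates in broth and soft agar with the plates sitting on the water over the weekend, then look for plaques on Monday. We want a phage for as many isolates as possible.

My instinct is to leave the lids loose, since these are aerobes and evaporation might draw phages in. But phages get through unaided, and the pond water won't reliably top up the wells. I would end up with shrunken cultures, poorer broth titres and possibly nothing from agar. So I'll stick PCR film firmly over every rim, leave no gaps, and compare volumes on Monday before believing any blanks. Aerobes can yield phages when sealed, although these isolates are untested. If they struggle, I'll check amplification using a reservoir spiked with a known phage.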